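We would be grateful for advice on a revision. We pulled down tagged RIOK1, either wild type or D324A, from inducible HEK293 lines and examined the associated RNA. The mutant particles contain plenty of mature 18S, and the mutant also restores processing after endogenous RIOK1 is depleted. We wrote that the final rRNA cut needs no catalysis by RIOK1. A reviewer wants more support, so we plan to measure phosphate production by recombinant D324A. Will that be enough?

No, because a blank result would leave a single ATP cleavage untested. D324A seems to remain on mature 40S with ADP and a phospho-aspartate in its site, and retained products yield no free phosphate. That assignment rests on cryo-EM density, and how fast the products form is unknown.

First, obtain uncleaved particles by depleting RPS26, since your mutant pull-down may have largely finished reacting.

Replace the phosphate measurement with a single-turnover assay using those particles, recombinant RIOK1 and alpha-labelled ATP. Denature before measuring ADP, and include a control without added enzyme.

For each RIOK1 version, also compare buffer with 1 mM ATP or AMP-PNP for an hour, with and without restored RPS26. Shorten the RNAs by oligonucleotide-directed RNase H digestion, resolve them on a denaturing gel and calculate 18S/(18S + 18S-E). Rest your hydrolysis argument on AMP-PNP. Stimulation suggests that binding is sufficient, although a negative result could reflect poor mimicry.

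Assess release separately by blotting for particle-bound RIOK1 relative to a core protein other than RPS26.

Pending those experiments, write: "D324A supports processing, so repeated turnover appears unnecessary. ATP binding or a single cleavage may still be required."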